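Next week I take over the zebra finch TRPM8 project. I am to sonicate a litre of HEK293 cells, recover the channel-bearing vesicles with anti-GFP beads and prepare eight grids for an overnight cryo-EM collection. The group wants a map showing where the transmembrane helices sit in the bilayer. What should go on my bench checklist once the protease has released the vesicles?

I should run size exclusion and freeze the void peak. Bead capture alone leaves these vesicles with poor signal-to-noise, which could cost me the overnight slot. With the column, contrast and distribution are far better. The reason has not been pinned down, but I do not need it to proceed.

Keeping things cold, I will concentrate to 0.5 ml, spin for 2 minutes at 10,000g and inject the supernatant onto the Superose 6 Increase 10/300. I will gather the void near 8.5–9 ml, reconcentrate to about 30 µl and plunge all eight grids right away.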